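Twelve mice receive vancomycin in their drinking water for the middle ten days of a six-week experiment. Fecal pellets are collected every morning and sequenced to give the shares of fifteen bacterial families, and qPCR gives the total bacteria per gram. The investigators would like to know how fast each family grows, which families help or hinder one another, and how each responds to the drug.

Sequencing data arise when abundances xᵢ are reduced to shares pᵢ = xᵢ/N, where N is the total. Suppose the abundances follow Lotka-Volterra dynamics with growth g, interactions A and response B to drug exposure u:

d log xᵢ/dt = gᵢ + ΣⱼAᵢⱼxⱼ + Bᵢu.

Substitute xⱼ = Npⱼ and subtract the equation for a reference family D. The total cancels inside the ratio, leaving

d log(pᵢ/p_D)/dt = (gᵢ − g_D) + NΣⱼ(Aᵢⱼ − A_Dj)pⱼ + (Bᵢ − B_D)u.

Fitting shares alone sets N to 1, which appears to endanger only A. Yet when load varies widely, it is g that can lose all agreement with an absolute fit. A survives reasonably, and B survives best.

One untested explanation is that the intercept absorbs the omitted load effect. Moreover, since Σpⱼ = 1, adding a constant to a growth rate and subtracting it across that family's interaction row changes no prediction. The penalty therefore decides the split.

This leads to the following procedure.

1. Scale the totals to an overall mean of 1 and take their variance. This is the decisive check: near or above 1, leave relative growth rates uninterpreted.
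2. Replace each share by (p + ε)/(1 + 15ε), starting at ε = 0.001. Multiply by scaled load to obtain x.
3. Let D be the family that is never absent and whose Δlog p/Δt varies least.
4. Ridge-regress log-ratio changes per day on preceding shares and u, and log-abundance changes per day on preceding x and u. Select separate penalties for g, A and B by leaving out entire mice.
5. Subtract D's absolute parameters, then correlate the fits separately for g, A and B. Re-express drug responses by subtraction against the family steadiest under vancomycin.
6. Compare held-out predictions with a no-change forecast. Success here does not validate g.

The relative coefficients are differences, so weak effects may have misleading signs, and logarithms exclude true extinction. The threshold is a lightly supported rule of thumb, untested at much higher variances. Step 5 checks it for these animals.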